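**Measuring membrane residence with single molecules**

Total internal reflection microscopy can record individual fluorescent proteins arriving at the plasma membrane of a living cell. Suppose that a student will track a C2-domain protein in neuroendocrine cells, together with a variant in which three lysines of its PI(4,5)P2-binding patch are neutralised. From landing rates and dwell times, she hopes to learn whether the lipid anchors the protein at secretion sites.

Fewer or shorter visits show that attachment has weakened, without revealing what the protein was attached to. Residues named for lipid binding can also support protein association. The TKS5 PX mutant R42A/R93A illustrates this. On lipid strips, R42A destroys binding and R93A has little effect. In cells overexpressing MT1-MMP the ranking reverses, with R93A abolishing MT1-MMP association and endosomal recruitment, and R42A preserving the first and most of the second.

Whether a C2 domain hides a similar division must be determined by experiment. The student should mutate each lysine separately and compare these variants with wild type and the triple in three assays: lipid binding, tracking at comparable expression, and co-immunoprecipitation of candidate partners with the whole protein and isolated domain. A variant that binds lipid but fails to dock calls for a partner search. Acute lipid depletion against vehicle, and partner disruption in cells without the native partner, then test each input.

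Until those data exist, she should report any loss only as a requirement for the intact patch, with the lipid's contribution undetermined.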